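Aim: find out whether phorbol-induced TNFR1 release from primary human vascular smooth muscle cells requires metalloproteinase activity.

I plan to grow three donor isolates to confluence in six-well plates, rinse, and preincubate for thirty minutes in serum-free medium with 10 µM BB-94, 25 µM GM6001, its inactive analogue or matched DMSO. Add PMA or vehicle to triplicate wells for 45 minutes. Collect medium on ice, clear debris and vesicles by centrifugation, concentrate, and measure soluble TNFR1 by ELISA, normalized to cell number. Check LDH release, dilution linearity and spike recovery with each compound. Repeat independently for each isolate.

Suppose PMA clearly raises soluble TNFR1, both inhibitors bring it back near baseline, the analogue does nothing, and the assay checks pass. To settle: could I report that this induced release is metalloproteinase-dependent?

Your ELISA detects TNFR1 epitopes regardless of how they reached the medium, so full-length receptor on vesicles or cell fragments could be counted alongside cleaved ectodomain. Centrifugation reduces that contribution, although removal of the smallest vesicles depends on the force used. Any remaining release that was independent of metalloproteinases should persist with the inhibitors, so it could contribute to the baseline but would hardly explain an increase that both abolish. The LDH result also argues against leakage from damaged cells.

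The inhibitors could appear to work by hiding receptor from the antibodies, and concentrating the medium could introduce matrix effects. Spike recovery with each compound and dilution linearity address those possibilities directly. Masking by secreted TNF is unlikely after a rinse and such a short incubation, and serum-free medium removes serum as a source of receptor or binding proteins.

Less release could also reflect fewer cells or less receptor available to shed. Normalising to cell number and checking LDH cover cell loss, while 75 minutes of total exposure leaves little time for a large change in receptor synthesis. PMA can alter receptor trafficking, but even if that supplies more substrate, release would still require the step your inhibitors block.

That leaves drug specificity. BB-94 and GM6001 are both zinc-binding hydroxamates, so they are not wholly independent tests. Nevertheless, their agreement, together with the lack of effect from the inactive analogue, points to metalloproteinase inhibition, and neither is expected to block protein kinase C at these concentrations. Their breadth prevents you from identifying the enzyme, however plausible ADAM17 may be, or proving that it cuts TNFR1 directly. Your proposed statement requires neither.

Given those results across the three isolates, I would report that PMA-induced TNFR1 release from these cells is metalloproteinase-dependent under the conditions tested. I am confident that the risk of an artefact producing the whole pattern is low, and I would go ahead as planned.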